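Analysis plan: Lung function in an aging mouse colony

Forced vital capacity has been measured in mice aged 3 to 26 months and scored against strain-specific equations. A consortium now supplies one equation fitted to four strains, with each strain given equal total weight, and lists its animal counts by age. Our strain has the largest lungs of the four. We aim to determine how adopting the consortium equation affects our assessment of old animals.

A single weight per strain cannot balance every age when strains were sampled at different ages. If large-lunged strains supply most old animals, the fitted curve can mistake their growing share for preserved capacity and even rise above all the earlier equations. We therefore will not assume that our scores improve. Human GLI 2023 FVC predictions show such a crossing, near 78 years in women, but any crossing in mice must be established separately.

1. We will calculate each strain's share of each age band as weight × count, divided by the total of those products. A trend will warn of confounding, though only refitting could confirm the cause.

2. We will evaluate both equations across our ages and body sizes, by sex, and mark crossings.

3. We will multiply existing percentages by old prediction / new prediction and summarize by age. Animals lose points wherever the consortium predicts more.

4. We will repeat the analysis against the average of the four strain equations, whose mix is fixed, and report both versions if conclusions differ.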